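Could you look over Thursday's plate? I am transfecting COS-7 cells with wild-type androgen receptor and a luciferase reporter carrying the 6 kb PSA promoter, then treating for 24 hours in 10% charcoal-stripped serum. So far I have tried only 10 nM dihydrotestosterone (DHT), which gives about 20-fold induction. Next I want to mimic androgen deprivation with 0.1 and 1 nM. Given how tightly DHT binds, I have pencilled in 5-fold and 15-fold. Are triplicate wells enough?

Change those predictions first: expect about 1-fold at 0.1 nM and only 1- to 2-fold at 1 nM. The promoter strongly shapes the dose response, and PSA can stay almost silent at 1 nM, then climb steeply, despite tight hormone binding. Extra replicates will not enlarge that response.

For your low doses, add a reporter with two hormone response elements and a TATA box, which should respond well at 1 nM. Findings differ between laboratories, so check both constructs with vehicle and 0.1, 1, 3 and 10 nM before committing.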